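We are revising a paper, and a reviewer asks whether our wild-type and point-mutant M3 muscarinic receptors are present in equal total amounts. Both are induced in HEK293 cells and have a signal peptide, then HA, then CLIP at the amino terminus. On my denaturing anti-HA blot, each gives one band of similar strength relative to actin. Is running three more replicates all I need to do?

Change the antibody first. Anti-HA can miss the dominant, mature N-glycosylated M3 even when denatured, so your matching bands may show only matching immature pools. Run the replicates with CLIP-reactive anti-SNAP, including parental cells and each line induced with about 6 µM tunicamycin throughout. Among bands absent from parental cells, the slower one that tunicamycin replaces is mature, and the faster one is immature. Subtract background, then compare (mature + immature) / actin between lines. Evidence for this blind spot is narrow, so check your anti-HA against the antiserum on identical lysates.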